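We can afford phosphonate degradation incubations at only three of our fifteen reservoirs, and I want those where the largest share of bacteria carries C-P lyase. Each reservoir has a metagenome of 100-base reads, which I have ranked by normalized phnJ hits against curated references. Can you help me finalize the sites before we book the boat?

Repeat the ranking with phnI and phnM before booking. These required partners should match phnJ, yet one marker can read about tenfold high, probably through short matches to other proteins. Your leading sites might simply have the most background.

Correct each gene's hits for length and copies per carrier, then divide by mean length-corrected hits for universal single-copy genes. Compare abundances and best-hit taxa, and recalculate from lineages that all three support. Choose reservoirs where all three are high and similar. Where they conflict, rank provisionally on the lower, taxonomically plausible values.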